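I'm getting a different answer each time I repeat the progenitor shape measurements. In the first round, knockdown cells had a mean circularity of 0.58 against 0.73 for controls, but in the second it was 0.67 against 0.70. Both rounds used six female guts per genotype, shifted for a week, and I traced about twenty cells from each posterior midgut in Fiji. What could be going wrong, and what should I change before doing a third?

My best bet is variable knockdown, since your controls barely moved. Check the incubator holds 29°C, match age at shifting, and flip onto fresh food every two days.

Tracing or cell selection could also have drifted. Before dissecting again, shuffle and blindly retrace about thirty cells per genotype from each round. If the rounds converge, standardise pixel size, tracing tool and region, and measure every isolated GFP-positive cell per field. If they don't, suspect the flies, including the mix of stem cells and enteroblasts, which Delta staining helps separate.

Also plot one mean per gut, because your n is six and two unusual guts could explain round one. Next time, use ten to fifteen per genotype and analyse all rounds with round as a block. If inconsistency persists, try a second hairpin.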